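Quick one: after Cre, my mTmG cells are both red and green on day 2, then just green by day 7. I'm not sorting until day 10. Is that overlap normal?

Yes, that's normal. Cre removes the tdTomato gene, but the membrane-bound red protein already in the cell takes several days to degrade or be diluted by division. GFP appears in the meantime, so recombined cells pass through a double-positive stage. Being green only by day 7 is just what you'd expect, and day 10 is a good time to sort.

For the sort itself:

- Bring cells that never saw Cre as your red-only control, plus non-fluorescent and GFP-only cells if you have them, to set compensation and gates.
- Gate on live single cells, since a red cell stuck to a green one looks double positive.
- Collect the GFP-positive, tdTomato-negative population, allowing for a little residual red that the cytometer may detect better than your microscope.

If you're using green as a marker for deletion of another floxed gene, genotype a few sorted cells, because the two loci can recombine at different efficiencies.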